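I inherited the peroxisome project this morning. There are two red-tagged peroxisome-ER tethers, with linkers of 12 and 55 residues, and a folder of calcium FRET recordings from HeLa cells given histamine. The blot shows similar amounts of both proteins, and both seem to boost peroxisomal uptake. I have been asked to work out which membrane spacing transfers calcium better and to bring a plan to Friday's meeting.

That blot can't tell me where either protein went. One linker might target poorly or pull peroxisomes toward the nucleus. I'll measure peroxisomal tether signal and nuclear distance per cell, then compare where the constructs overlap.

Native contacts could also be propping up both responses. I need each tether, plus a non-bridging control, in control and ACBD5-depleted cells, with knockdown confirmed. Then I'll test whether depletion changes the difference between tethers.

There's little precedent, so I'll pilot this first. Unless I measure gaps and find everything else comparable, I'm reporting a construct effect.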